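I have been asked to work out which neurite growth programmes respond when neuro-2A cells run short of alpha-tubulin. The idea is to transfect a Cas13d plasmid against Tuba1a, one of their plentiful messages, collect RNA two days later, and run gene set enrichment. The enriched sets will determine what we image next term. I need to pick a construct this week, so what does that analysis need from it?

My enrichment depends on changes that come from losing tubulin. In these cells, using DjCas13d on a plentiful message usually alters hundreds of other genes, and healthy rRNA won't warn me. hfCas13d alters far fewer with much the same knockdown, so a slight silencing advantage shouldn't sway me. Since labs report different outcomes, I'll try both with one spacer and a separate, untargeted mCherry gene, each against its own control guide. If hfCas13d depletes Tuba1a enough and costs no more red signal than DjCas13d, it supplies my gene list. Failing that, I'll sequence both before choosing.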